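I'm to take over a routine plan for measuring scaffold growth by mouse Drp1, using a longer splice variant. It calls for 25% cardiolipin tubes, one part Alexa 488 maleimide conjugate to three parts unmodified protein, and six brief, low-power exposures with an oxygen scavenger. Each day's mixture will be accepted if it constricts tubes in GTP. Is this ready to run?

Bleaching is the obvious worry, but six gentle exposures with a scavenger should make it minor.

What bothers me is that acceptance tests a mixture, while the measurement depends on one ingredient. Healthy molecules can earn a pass on behalf of broken ones. My unmodified three quarters might do all the constricting, and if the conjugate is poorly incorporated, scaffolds will seem to gain protein more slowly than they do.

With human isoform 3, this dye can nearly erase lipid-stimulated GTPase activity. Results are mixed between labs, and my variant is different, so I have only a suspicion, but it needs settling before I run.

I'll assay the conjugate separately, at 1 µM with 1 mM GTP, with and without cardiolipin liposomes. It should show stimulation wherever unmodified protein does. It should also remain on tubes after ten minutes alone with them and a wash. Failing that, I'll compare BODIPY-FL iodoacetamide, watching for aggregates, with mEGFP at each end, expecting some impairment. The human protein's 1:1 mix of C-terminal fusion and unlabeled Drp1 is a starting point, provided my version first passes both tests.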